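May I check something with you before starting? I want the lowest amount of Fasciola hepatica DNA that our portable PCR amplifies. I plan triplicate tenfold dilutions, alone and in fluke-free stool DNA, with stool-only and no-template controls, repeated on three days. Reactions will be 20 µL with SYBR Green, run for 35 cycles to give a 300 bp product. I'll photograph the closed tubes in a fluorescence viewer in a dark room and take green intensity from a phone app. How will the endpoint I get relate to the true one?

The measured endpoint is the lowest input that makes a tube detectably greener than its negative control, so one concern is that weak amplification could be missed. As a rough estimate, 35 efficient cycles give several billion copies per starting target, or a few nanograms of a 300 bp product. A viewer and phone probably need some tens of nanograms per tube, whereas a gel can show a few nanograms in a band, usually from only part of the reaction. There is therefore a window in which only the gel would be positive, but it spans roughly one tenfold step or less. Higher inputs quickly approach a bright plateau, while lower ones begin to fail because some tubes receive no target. Shifting the endpoint by several dilutions would require a far less sensitive viewer than is likely.

The other concern is that SYBR Green reports any double-stranded DNA. Primer dimers could mimic product, and stool DNA will add background. That background would become serious if the input approached the hundreds of nanograms made by a successful reaction, but modest inputs should leave clear contrast. The no-template and stool-only controls reveal these effects directly and provide the appropriate baseline for each series.

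The fluorescence endpoint should therefore lie close to the true amplification limit, most likely at the same tenfold dilution and occasionally one step higher. Any loss from inhibition in stool DNA is a real part of the assay's performance in that material. Exposure, white balance and tube position should be fixed, with positivity set against the matching negative control. The result can be reported as the lowest amount positive in all nine reactions, to tenfold resolution, and a single gel of the dilutions around that point would confirm product size and agreement.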